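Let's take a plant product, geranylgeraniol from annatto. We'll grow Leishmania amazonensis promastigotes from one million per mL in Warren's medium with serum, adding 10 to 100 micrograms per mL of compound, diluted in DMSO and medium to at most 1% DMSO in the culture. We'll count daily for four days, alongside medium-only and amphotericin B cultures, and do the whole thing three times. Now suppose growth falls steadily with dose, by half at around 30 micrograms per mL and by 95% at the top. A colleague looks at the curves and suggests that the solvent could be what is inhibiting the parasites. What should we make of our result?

My colleague has a fair question, since neither the medium-only nor the amphotericin B cultures isolate the effect of DMSO. If all doses came from one stock, the solvent would rise with the compound, so dose dependence alone doesn't settle it.

How toxic would the DMSO have to be, though? With at most 1% at the top dose, there would be at most 0.3% at 30 micrograms per mL. It would have to halve growth at 0.3% and nearly abolish it at 1%. Promastigotes generally grow normally at a few tenths of a percent and show little or modest slowing at 1%, with severe inhibition needing higher concentrations. If DMSO was instead held constant, it couldn't produce the graded response. At worst, I'd expect it to add a little to the inhibition at the top dose.

I would therefore read this as real inhibition of promastigote growth by geranylgeraniol, with an IC50 of about 30 micrograms per mL, or roughly 100 micromolar. I'd include a 1% DMSO culture in the next run to document the point, expecting it to grow much like the medium-only control and leave the conclusion intact.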